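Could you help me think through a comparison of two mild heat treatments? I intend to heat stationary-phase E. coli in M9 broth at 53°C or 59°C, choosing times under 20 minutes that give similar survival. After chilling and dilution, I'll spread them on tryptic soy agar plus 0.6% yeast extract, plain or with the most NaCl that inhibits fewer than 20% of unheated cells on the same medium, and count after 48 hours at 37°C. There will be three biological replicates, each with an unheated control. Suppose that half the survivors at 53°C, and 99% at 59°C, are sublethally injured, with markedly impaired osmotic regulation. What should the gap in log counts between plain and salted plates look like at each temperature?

I start from what each plate counts: plain agar recovers both healthy and injured survivors, while salted agar should recover mainly the healthy ones. The gap is then the negative log of the uninjured fraction.

I do wonder about betaine and other osmoprotectants in this rich agar, which might rescue injured cells. At 59°C, rescuing just one injured cell in ten would cut the gap from 2 logs to about 1. But the salt level is set on the same medium, so the benefit of osmoprotectants is already reflected in a higher salt concentration, near the limit for healthy cells. Using betaine also requires an energised membrane that can accumulate and retain it. Cells with markedly impaired osmotic regulation are poorly placed to do that, so I expect little rescue.

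Repair before plating could also narrow the gap, but it would need substantial time in the warm, and prompt chilling and plating should prevent it.

I would expect a gap of about 0.3 log at 53°C and about 2 logs at 59°C, with the salted counts lower and the plain counts similar. Background salt inhibition may add up to 0.1 log to each, which your unheated controls let you subtract. The 53°C gap will be modest, but the contrast between temperatures should be clear.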